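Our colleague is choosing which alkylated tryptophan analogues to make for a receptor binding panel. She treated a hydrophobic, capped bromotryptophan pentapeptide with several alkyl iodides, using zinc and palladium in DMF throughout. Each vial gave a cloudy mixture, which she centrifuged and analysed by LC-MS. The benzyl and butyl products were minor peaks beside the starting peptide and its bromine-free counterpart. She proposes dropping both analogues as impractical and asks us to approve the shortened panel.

Keep both analogues for now. These failures may reflect the shared solvent rather than the iodides, since low conversion with heavy debromination is typical of peptides poorly soluble in DMF. Zinc clouds every vial, so she should check the peptide alone. If solid persists, she should repeat the couplings in anhydrous 3:2 DMF/DMSO, and in 3:1 if material allows, as neither ratio is broadly validated. Going to pure DMSO would probably sacrifice some yield. She should then select analogues by product peak area, because bromide consumption also counts peptide lost to debromination.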